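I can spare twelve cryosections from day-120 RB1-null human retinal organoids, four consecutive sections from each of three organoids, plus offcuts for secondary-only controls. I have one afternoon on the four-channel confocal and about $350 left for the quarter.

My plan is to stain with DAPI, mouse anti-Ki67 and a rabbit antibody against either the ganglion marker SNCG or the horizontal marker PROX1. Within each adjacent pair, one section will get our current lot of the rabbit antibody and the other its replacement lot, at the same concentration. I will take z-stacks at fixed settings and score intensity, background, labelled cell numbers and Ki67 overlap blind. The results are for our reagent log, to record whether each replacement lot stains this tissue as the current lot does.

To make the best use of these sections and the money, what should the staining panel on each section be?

Four sections per organoid gives me one SNCG pair and one PROX1 pair, so each replacement lot gets three comparisons and all twelve sections are used. The only things spare are the fourth channel and the money, and the question is whether either would improve the log entry.

Both test antibodies are rabbit, so the same secondary would bind both if I combined them. SNCG should be mostly cytoplasmic and PROX1 nuclear, but I could no longer assign background or misplaced staining to one antibody. They stay on separate sections. The anti-mouse secondary has no endogenous mouse immunoglobulin to find in human organoids, and the offcuts will show any secondary sticking or autofluorescence from dying cores.

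I could buy another lineage marker. PROX1 can appear in progenitors and some amacrine cells, and without RB1, a Ki67-positive cell carrying either marker has an uncertain identity. That would matter if I were claiming that ganglion or horizontal cells proliferate. I am only recording whether two lots stain alike, and adjacent sections should contain much the same mixture of cells, whatever they are. A replacement that picks up an extra population should show itself through cell numbers, position or Ki67 overlap.

Ganglion cells tend to dwindle by day 120, so SNCG counts may be low. That could limit how firmly I word the entry, but another marker would not supply more cells. Debris from those dying cells could also bind antibody, though both members of a pair should have similar amounts, and greater binding by one lot is just what my background score should catch. Pairing takes care of differences between organoids, while equal concentrations, fixed settings and blind scoring cover the main ways I could create a difference myself.

I am confident the panel is enough to reveal a practically important change between lots. Each section gets DAPI, mouse anti-Ki67 and one rabbit antibody, either SNCG or PROX1, with current and replacement lots on adjacent sections as planned. The fourth channel stays empty and I keep the $350.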